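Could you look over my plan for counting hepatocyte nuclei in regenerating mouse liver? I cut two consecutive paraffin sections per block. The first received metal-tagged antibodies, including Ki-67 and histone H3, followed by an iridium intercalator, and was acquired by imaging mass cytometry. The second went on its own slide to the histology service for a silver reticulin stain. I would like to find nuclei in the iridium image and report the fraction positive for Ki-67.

Go ahead and segment on iridium. Silver becomes a concern when silver nitrate is applied to tissue that already carries the intercalator, because flakes containing both metals can form and pass for nuclei. Your reticulin stain was done on a different slide, so the two reagents never met.

Detect nuclei with your usual software, and view the masks over the iridium and histone H3 images to catch merged or missed objects. Select hepatocytes using your lineage markers and nuclear shape. Measure mean Ki-67 intensity in each selected nucleus, apply a consistent positivity threshold, and divide the positive count by the total hepatocyte nuclear count for each mouse. Report this as a fraction of nuclei, since many hepatocytes have two.

Use the reticulin slide to assess the architecture of the corresponding regions, bearing in mind that consecutive sections will not match cell for cell. You have no reason to restain or to apply a special correction to the iridium channel.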